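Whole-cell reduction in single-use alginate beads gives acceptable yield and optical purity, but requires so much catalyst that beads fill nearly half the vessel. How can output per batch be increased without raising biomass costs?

Put the same cells into less gel first. Doubling the cell loading, up to roughly 20 to 30% wet weight, halves the bead volume and frees room for substrate solution. Keep beads around 1 to 2 mm so diffusion doesn't cancel the gain. Then consider these options:

- Reuse the beads, rinsing in buffer with 10 mM calcium chloride. Even two runs nearly halve biomass cost, but check ee each time.
- Feed more substrate in portions, with matching cosubstrate and pH control. If product inhibits, add an adsorbent resin.
- Use free cells if you can separate them, since single-use beads mainly buy easy filtration.
- If you use Candida parapsilosis with isopropanol, test beads gelled in 2% zinc chloride against calcium. Zinc can take sluggish ketones further in single runs, though calcium suits extended reuse better.

A small comparison at equal biomass will guide you: if free cells are much faster, shrink or abandon the beads.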